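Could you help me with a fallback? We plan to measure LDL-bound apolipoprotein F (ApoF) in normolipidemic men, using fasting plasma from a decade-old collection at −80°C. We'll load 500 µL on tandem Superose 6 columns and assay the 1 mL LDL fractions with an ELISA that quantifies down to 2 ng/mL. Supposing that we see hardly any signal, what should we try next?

The usual suspect would be sensitivity, but you'd expect around 500 ng spread over a few fractions, far above your limit. Think instead about how long the ingredients have been left together. Stored preparations can creep from one form into another, until the assay describes their history more than their source. The precursor of the clot-dissolving enzyme urokinase, for example, turns partly active in the refrigerator, probably through cutting by urokinase itself.

In your tubes, the form being used up is LDL-bound ApoF, in this case by dissociation. After ten years I'd expect nearly empty LDL fractions, whatever those men had in circulation.

So look further down the elution. ApoF released from LDL at −80°C emerges at about 96 kDa. Keep and assay everything from before LDL until past albumin, using size standards to find that region. Run a fresh plasma too, which should lack the peak. Both should show a large HDL-associated peak at 470 kDa, which appears stable and stays out of the calculation. Add the ApoF amounts in the LDL and 96 kDa peaks, then divide by the 0.5 mL loaded to estimate the original LDL-bound concentration.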